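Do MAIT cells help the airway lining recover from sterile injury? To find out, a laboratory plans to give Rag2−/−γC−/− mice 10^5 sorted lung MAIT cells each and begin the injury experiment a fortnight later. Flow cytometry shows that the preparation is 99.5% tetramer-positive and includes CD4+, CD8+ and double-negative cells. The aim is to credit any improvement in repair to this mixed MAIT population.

Let c be the initial conventional T cell fraction, and let conventional and MAIT cells expand by factors G and M. Final contamination is

f = cG / [cG + (1 − c)M].

With c = 0.005, a twentyfold growth advantage would give about 9%, so sorting cannot settle attribution.

Now add depleting antibodies. Let a and b be the final conventional and MAIT numbers relative to untreated hosts:

f = acG / [acG + b(1 − c)M].

We need a near zero. It is tempting to equate b with the double-negative fraction, but b includes everything that happens after dosing, which target expression cannot predict. With brief, early treatment, conventional cells disappear while eventual MAIT frequency and subset proportions change little. The mechanism is unknown.

Therefore, inject 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and on day 5 or 6. Stop, wait until at least day 14, and analyse all three subsets.

Support is thin, so estimate b for each subset from counts in treated and untreated recipients. Add antibody-only hosts to detect effects on repair itself.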